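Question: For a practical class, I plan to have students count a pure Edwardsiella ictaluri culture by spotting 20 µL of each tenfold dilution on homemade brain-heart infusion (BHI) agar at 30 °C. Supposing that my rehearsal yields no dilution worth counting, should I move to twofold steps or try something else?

Best answer: Finer steps help only if cells grow equally well at every spacing. When they rely on one another to make their surroundings safe, growth can go directly from merged to absent, with no countable range between.

E. ictaluri can be patchy in this way on ordinary BHI agar, probably because it takes a group to break down the medium's peroxide. Twofold steps could just give your students more unreadable spots and falsely low totals.

Change the agar instead. Bovine liver catalase restores single colonies, though the evidence is limited to one strain. Add it freshly filter-sterilized, at 100 U/mL, to agar cooled to 45–50 °C. Rehearse with plain plates alongside, looking for tenfold drops in count. If patches persist, check that the enzyme bubbles in hydrogen peroxide and pour again. Use the supplemented agar for all class counts, and as the comparison for any selective plates.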